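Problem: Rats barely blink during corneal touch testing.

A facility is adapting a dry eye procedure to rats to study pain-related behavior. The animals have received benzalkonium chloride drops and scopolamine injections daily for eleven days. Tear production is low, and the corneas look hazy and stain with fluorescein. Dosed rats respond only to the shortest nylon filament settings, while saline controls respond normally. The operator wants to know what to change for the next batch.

The usual response is to conclude that the nerves are permanently damaged and abandon the regimen, but one early reading cannot establish that. In guinea pigs kept on 0.2% benzalkonium chloride plus scopolamine, injury and near-anesthesia around day 10 give way to hypersensitivity by day 21 without any dose change. That evidence is thin, and rats may behave differently, so map their course first.

1. Have a veterinarian examine the eyes now and confirm humane endpoints, since ulcers can worsen.
2. Run a pilot at constant dosing for at least three weeks, with pre-induction readings and saline controls.
3. Repeat slit-lamp examinations and touch tests every few days, and track tear production. Count spontaneous blinks before touching the eye.
4. Shorten the filament from 60 mm in 5 mm steps until two of three touches produce a blink. Longer means more sensitive.
5. Set the pain baseline only when edema and ulcers have largely cleared, dryness persists, and sensitivity exceeds control values.

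If that stage appears, maintain induction throughout the behavioral work. Otherwise, reassess welfare and the regimen.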